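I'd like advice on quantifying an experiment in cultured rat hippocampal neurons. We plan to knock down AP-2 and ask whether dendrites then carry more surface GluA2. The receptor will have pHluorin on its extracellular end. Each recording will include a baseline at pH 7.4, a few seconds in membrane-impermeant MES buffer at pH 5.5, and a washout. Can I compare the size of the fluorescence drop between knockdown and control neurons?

Yes, that drop measures receptor on the surface at the time of the pulse. I would be wary if you were totaling light from a continuously supplied nanobody, which can mark past exposure too. Such a reporter for DMA-1 loses brightness in AP-2 mutant worm PVD neurons, plausibly through loss of internalized label, though the cause is unsettled. Your brief acid pulse reaches only outward-facing pHluorin, so any internal fluorescence cancels on subtraction.

Choose dendritic regions blind to treatment, and hold illumination, gain and perfusion constant. For each region, average the baseline frames and subtract the average at the acid plateau. Divide by the region's area so that larger dendrites don't score higher merely through size. Keep this absolute difference as your main outcome, since dividing by baseline would discard the information about amount. As in any such recording, fluorescence should recover on washout.

Average regions within neurons, and compare treatments across independent cultures. If knockdown gives a larger drop, report more tagged GluA2 on the surface.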